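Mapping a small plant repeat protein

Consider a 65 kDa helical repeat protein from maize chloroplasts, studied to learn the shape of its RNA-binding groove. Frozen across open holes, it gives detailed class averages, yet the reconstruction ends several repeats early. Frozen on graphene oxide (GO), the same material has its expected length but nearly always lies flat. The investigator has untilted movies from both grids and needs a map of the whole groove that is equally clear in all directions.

The customary response is to abandon the open-hole data and tilt the GO specimen. This spends scarce signal and assumes that a shortened map means every particle is shortened. In fact, a well-aligned majority can obscure complete molecules that lie in other orientations.

Begin by processing the GO images alone. Matching similar views between preparations establishes what the terminal repeats look like.

The decisive operation comes next. Restore the entire open-hole stack, including classes discarded earlier, and take out the large classes of shortened molecules, however handsome they are. Divide what remains into a greater number of 2D classes, giving rare views room to form their own averages. Vary that number and repeat until complete views stop emerging. Retain any class with both secondary structure and the terminal repeats, regardless of its size. Do not hand this sorting to 3D classification, which can distinguish whole from partial molecules less reliably.

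Compare the two orientation distributions. Where they are complementary, pool the intact particles, delete duplicates and refine jointly. Assess angular coverage, directional resolution and the number of helices against prediction. Weakening of the terminal repeats calls for stricter selection.

Existing movies may be insufficient. The number of extra untilted micrographs equals the particles needed divided by the intact yield per micrograph. Use the thinnest unsupported ice that contains particles. Holey gold offers more consistent quality and usable area, but should not be expected to raise the intact fraction.

Support for this procedure is limited to a single protein, so the intact fraction must be measured afresh. If complete classes are absent or duplicate the GO views, test a tilt of 30–35°. Results vary, but even small proteins can benefit. Extend the collection only after seeing detailed new views and a better map.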